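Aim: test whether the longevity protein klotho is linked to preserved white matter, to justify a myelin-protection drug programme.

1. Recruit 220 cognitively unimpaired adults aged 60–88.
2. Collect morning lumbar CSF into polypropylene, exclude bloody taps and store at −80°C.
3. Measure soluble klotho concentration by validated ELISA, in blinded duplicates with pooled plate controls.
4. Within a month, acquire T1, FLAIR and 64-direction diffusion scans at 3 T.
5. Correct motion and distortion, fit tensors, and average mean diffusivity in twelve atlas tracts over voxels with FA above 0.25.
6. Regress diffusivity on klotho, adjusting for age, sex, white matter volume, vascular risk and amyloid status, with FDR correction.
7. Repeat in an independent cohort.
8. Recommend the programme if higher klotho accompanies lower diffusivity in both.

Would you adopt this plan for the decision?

I want to know whether anything besides myelin could make klotho and diffusivity move together. Sample handling seems an unlikely route, since morning collection, polypropylene and exclusion of bloody taps cover the obvious losses and contamination. Age, vascular risk and amyloid are modelled, and a month between tap and scan is short relative to white matter ageing.

The imaging gives me more pause. A single tensor describes tissue best when a voxel is filled with tissue, as in compact young white matter. Between 60 and 88, ventricles and sulci enlarge and tracts thin, so more voxels include CSF. Free water diffuses roughly four times faster than water in white matter, so a few percent contamination can noticeably raise mean diffusivity. The FA threshold removes mostly fluid voxels, but a callosal voxel can contain considerable CSF and still exceed 0.25.

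That might be mere noise if klotho were unrelated to those spaces. However, much of CSF klotho is thought to come from the choroid plexus, and its concentration depends on secretion, fluid turnover and distribution. Someone with enlarged ventricles could plausibly have both lower klotho and higher apparent diffusivity with unchanged myelin. Adjusting for white matter volume helps only partly, because ventricular size varies widely at a given tissue volume. A second elderly cohort would probably reproduce the same bias. Even uncontaminated diffusivity also responds to oedema and axon loss, so it cannot single out myelin.

I would not adopt the decision rule as written, because I see a substantial risk of a repeatable association driven by fluid spaces, although I cannot predict its size. I would make two changes. First, require the association to survive adjustment for ventricular and intracranial volume, using tract masks eroded away from CSF. Second, add a myelin-sensitive measure, such as myelin water imaging, and require it to agree. Passing both would make me moderately confident in the link, while leaving the benefit of raising klotho to be tested experimentally.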